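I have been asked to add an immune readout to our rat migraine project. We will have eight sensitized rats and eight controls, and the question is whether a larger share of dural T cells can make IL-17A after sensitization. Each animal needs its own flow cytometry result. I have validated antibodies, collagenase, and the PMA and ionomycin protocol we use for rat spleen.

Adapting the spleen protocol would mean making a suspension and then activating it. In mouse dura, that sequence reportedly leaves substantially fewer cells viable than stimulating the whole membrane and digesting afterwards. With T cells already scarce, losses would make my percentages noisy and possibly biased.

I will therefore peel each dura in ice-cold PBS and put it, uncut, into RPMI with 10% serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A. It gets 4 hours at 37°C in 5% CO₂. Only then will I digest it, using 2.5 mg/mL collagenase D and 125 µg/mL DNase I for 30 minutes at 37°C. Filtering, washing, viability and surface staining, fixation, permeabilization and IL-17A staining follow.

The survival benefit is one laboratory's unquantified observation in mice, so I cannot assume it transfers to rats. I will first try both sequences on spare matched duras, recording viability, live CD4+ counts and signal above an intact dura given only brefeldin A.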